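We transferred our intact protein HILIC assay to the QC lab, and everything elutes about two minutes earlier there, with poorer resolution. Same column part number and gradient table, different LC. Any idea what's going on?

The likeliest cause is a smaller dwell volume on the QC instrument, so the gradient reaches the column sooner. That shifts everything earlier and shortens the effective initial hold, which can cost resolution. Two minutes at 0.2 mL/min is 400 µL, a plausible difference between a quaternary and a binary pump.

To check, replace the column with a union on each system and run a gradient from water to water with 0.1% acetone, watching 265 nm. The delay between the programmed and observed midpoints, multiplied by the flow, gives the dwell volume. Quicker still, have QC add a two minute initial hold. If retention and resolution both recover, you have your fix.

If retention recovers but the peaks stay broad, look at the injection and plumbing. A water-rich wash that reaches the sample path spoils focusing in HILIC, so match the weak wash to the starting conditions, and confirm the same diluent and injection volume. Wide tubing, a large flow cell or a badly seated fitting will also broaden peaks. A small caffeine injection through the union on each system will show that up.

If the dwell volumes match, suspect mobile phase preparation, then temperature. Proteins move a long way with just 1% more water, and ovens at the same setpoint can give different column temperatures, especially if only one has an active preheater. A warmer HILIC column usually retains less and may merge close peaks, so have QC try a cooler run. Send over your column, bottles and a prepared sample. If those work, swap in QC's own one at a time, bearing in mind that a new column may need several protein injections to settle. If they don't, match the preheating and test the pump's proportioning.

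Should resolution still fall short, flatten the gradient through the elution window and allow at least ten column volumes of re-equilibration. A new slope may need partial revalidation, whereas a dwell adjustment is often permitted. Either way, write the reference dwell volume and a resolution requirement into the method.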